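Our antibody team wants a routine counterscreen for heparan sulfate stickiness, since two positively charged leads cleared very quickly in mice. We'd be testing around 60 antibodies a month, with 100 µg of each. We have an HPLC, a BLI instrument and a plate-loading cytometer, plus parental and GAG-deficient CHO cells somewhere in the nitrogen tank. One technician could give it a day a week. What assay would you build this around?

I'd build it around heparin affinity chromatography on your HPLC. It runs unattended, uses little protein and gives a retention value you can compare from month to month. Sixty antibodies should fit comfortably into your technician's time.

Start with a 1 mL HiTrap Heparin HP column at 0.5 to 1 mL/min, with the pressure limit set to protect it. Inject 20 to 25 µg diluted in 20 mM Tris, pH 7.4, wash, then run to 1 M NaCl over 20 column volumes. Detect at 280 nm, or by tryptophan fluorescence if peaks are small. Keep sample salt below about 50 mM so that weak binders are retained and can be ranked.

Include both fast-clearing leads and two or three antibodies with normal mouse clearance in every batch. Report elution salt relative to these, and provisionally flag anything eluting near or after the problem leads. Check that those controls separate before screening anything else.

Use the CHO pair to confirm flagged antibodies, since heparin is more sulfated than cellular heparan sulfate and can overcall binding. Stain on ice at roughly 30, 100 and 300 nM with a fluorescent secondary. Include the anti-heparan sulfate antibody 10E4 on both lines each run, because even low-passage mutant stocks can contain positive cells that take over, and subclone if the mutant is mixed. Binding only to parental cells indicates GAG dependence, while binding to both suggests broader stickiness, provided the mutant is uniformly 10E4-negative. Make cytometry the primary screen if the column can't separate your controls. I'd skip BLI, where nonspecific sensor binding complicates weak signals.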